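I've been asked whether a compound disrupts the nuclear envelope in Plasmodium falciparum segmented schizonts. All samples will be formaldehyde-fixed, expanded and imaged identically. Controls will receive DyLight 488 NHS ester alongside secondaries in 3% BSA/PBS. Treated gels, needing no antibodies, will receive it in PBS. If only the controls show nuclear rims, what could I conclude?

The groups would differ in staining solution as well as treatment. A general stain can display different features in different liquids, so a structure may drop out of the image while remaining in the specimen.

For unknown reasons, this dye outlines red cell, parasite and nuclear membranes in 3% BSA, but emphasises protein-dense structures in plain PBS. My treated gels would therefore lack clear rims even if the compound did nothing, and I could conclude nothing about damage. Subtracting the dye channel from DAPI would also help separate nuclei only in controls, which could make treated nuclei seem fused.

I'll stain every gel from one mix of 10 µg/mL dye in 3% BSA/PBS for 2.5 hours, antibodies or not, and record the diluent with each image. Only then will I compare rims and use the subtraction to segment nuclei in both groups.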